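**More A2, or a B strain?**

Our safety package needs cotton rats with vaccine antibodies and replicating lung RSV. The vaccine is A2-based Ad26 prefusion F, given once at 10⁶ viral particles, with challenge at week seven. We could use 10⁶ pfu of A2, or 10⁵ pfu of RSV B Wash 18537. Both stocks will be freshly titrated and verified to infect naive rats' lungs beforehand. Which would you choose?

**Best answer**

People tend to blame a weak stock when challenges don't take, but your checks in naive animals cover that.

Your options differ in kind, since one increases the amount of a threat and the other changes how well the defence fits it. Where a well-fitted defence wins almost every time it is present, amount may make little difference. A poorer fit gives weak responses a chance to fail, although strong ones may still cope.

Here the defence is immunity raised against A2 F. Ten times the usual A2 inoculum leaves nearly all seropositive rats without lung plaques, and it tends to increase alveolitis whether or not they were vaccinated. You would get dirtier controls and next to no breakthrough. Yet swapping strains alone would also disappoint, because 10⁶ particles already cross-protects nearly all animals. You might then wrongly decide that the model can't be built.

Choose B Wash 18537 at 10⁵ pfu, and also bring the vaccine down to the edge of seroconversion, 2×10⁵ to 6×10⁵ particles. Expect roughly half the animals to be useful at the lower end and a fifth at the upper. Those figures rest on one vaccine and one B strain, so titrate your lot in two- to threefold steps, aiming for three quarters seropositive. Divide the number you need by the pilot's seropositive, infected fraction, and add a margin.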